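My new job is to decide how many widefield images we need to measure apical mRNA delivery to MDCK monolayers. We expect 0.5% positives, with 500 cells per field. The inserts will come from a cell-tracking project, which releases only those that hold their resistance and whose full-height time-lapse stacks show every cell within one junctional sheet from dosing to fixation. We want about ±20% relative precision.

I'd be reading membership of a layer from a flat picture, and that overcounts whenever something else lies along the line of sight. In primary cultures, unpolarized cells on a perfectly sealed sheet can account for a rate this low. More fields would just sharpen the wrong number. I'd have to sort positives in side views, then investigate whether the upper ones had been extruded.

That requires cells above the sheet, though, and these inserts will have none at any stage. Resistance couldn't tell me so, but the full-height recordings can. Every positive I see will be an integrated cell.

So this is ordinary counting. I need about 100 positives, which at 0.5% means 20,000 cells. I'll preselect 40 widefield fields per condition and divide positives by total nuclei.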